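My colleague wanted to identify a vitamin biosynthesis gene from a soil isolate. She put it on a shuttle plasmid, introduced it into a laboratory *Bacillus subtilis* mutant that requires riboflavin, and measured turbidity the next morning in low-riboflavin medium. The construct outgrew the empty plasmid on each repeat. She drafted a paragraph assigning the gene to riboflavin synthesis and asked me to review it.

My review asked her to establish that the empty plasmid is harmless. A vector can promote lysis by a resident prophage, and an insert can relieve this, reproducibly mimicking rescue. That happens with pBAD30 in *E. coli* GR536, though it may not apply to her strain. She should add plasmid-free and inactive-insert cultures, inspect six-minute readings on linear axes for early dips, and test supernatants for plaques on sensitive *Bacillus*. If empty plasmid alone falters, it needs replacing. Complementation requires beating healthy controls specifically when riboflavin is scarce.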